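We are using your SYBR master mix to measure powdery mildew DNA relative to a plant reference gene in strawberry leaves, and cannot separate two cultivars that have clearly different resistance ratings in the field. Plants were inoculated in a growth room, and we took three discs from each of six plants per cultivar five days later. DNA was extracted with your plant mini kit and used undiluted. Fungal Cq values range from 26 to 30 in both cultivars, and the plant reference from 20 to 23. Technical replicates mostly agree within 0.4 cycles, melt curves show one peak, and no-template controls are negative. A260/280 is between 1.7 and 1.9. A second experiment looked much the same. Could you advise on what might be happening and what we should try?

The likeliest explanation is that five days is too early to separate these cultivars, with sampling variation hiding any small difference. Your controls and melt curves give no indication of a reagent fault. We suggest considering these causes in order:

1. Partial resistance often acts on later growth and sporulation. Sample at 5, 10 and 14 days, with a day zero baseline for the inoculum, and score symptoms alongside.

2. Patchy infection and leaf age add considerable noise. Inoculate young, just unfolded leaves of matched age using a settling tower, then pool eight to ten discs per plant or grind whole leaflets and subsample.

3. Strawberry polyphenols and polysaccharides can inhibit PCR despite a good A260/280. Run several extracts undiluted, at 1:10 and at 1:100. Each step should add about 3.3 cycles for both targets. If the first shift is clearly smaller, use diluted DNA, extract less tissue, or try CTAB extraction with PVP.

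Start with the dilution test, since it needs only your existing DNA, although the fungal signal may become unreliable at 1:100. Also plot fungal Cq minus plant Cq for each plant, as overlapping raw values can conceal a difference.

If the cultivars still look equally diseased at 14 days, the field resistance may not be expressed with your isolate or growth conditions. Testing naturally infected field leaves would then be the best next step.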